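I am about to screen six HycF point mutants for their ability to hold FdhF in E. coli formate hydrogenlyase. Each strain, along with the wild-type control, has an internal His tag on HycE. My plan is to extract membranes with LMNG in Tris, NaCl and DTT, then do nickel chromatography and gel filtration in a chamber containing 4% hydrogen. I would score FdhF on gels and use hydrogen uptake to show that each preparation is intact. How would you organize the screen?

Run all seven purifications in air. In that chamber even the wild type loses essentially all its FdhF, so a disruptive mutation would look just like a harmless one. Hydrogen uptake would give you false reassurance, since it stays high without FdhF. If, as seems likely, reduction under hydrogen is what weakens the binding, gentler handling will not remove the cause.

Begin with the wild type, keeping your present buffer. Take the earlier of the two main gel-filtration peaks, as the later lacks the membrane subunits. Look for an 80 kDa band eluting with the Hyc proteins and identify it by mass spectrometry. Expect only partial occupancy. Then process the mutants identically and divide each FdhF/HycE band ratio by the wild-type ratio.

These samples will have an impaired [NiFe] site, some loss of HycC and HycD, and around a twentieth of the anaerobic activity. If you also need each mutant's hydrogenase activity, make separate chamber preparations. Rank the mutants on the bench preparations, and describe the result as FdhF retention by the air-exposed complex.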